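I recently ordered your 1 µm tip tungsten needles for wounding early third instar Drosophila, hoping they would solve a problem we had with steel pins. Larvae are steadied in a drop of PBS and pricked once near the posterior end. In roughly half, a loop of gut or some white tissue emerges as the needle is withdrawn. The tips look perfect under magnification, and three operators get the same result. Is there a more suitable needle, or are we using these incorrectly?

The needles are probably fine, and the likeliest problem is the PBS drop. Larvae are pressurized, and in PBS, gut and fat body (the white tissue) regularly escape even through a fine puncture. Mineral oil helps keep them inside. I would try these changes in order:

1. Blot the larvae and puncture under 50 µL of mineral oil on about eight layers of Parafilm, laterally in abdominal segment 7 or 8. For infections, dip them in bacteria beforehand. Leave them in the oil on ice for ten minutes, then transfer to food. Give controls the same oil and chilling.
2. Limit entry to roughly 50 to 100 µm, since the wider taper easily follows the 1 µm tip. Approach at a shallow angle, almost along the body, and withdraw slowly by the same path.
3. Reduce pressure on the larva by steadying it with a soft brush. A minute or two of chilling beforehand also quiets contractions.

How much oil will help is uncertain, so compare twenty larvae in each medium, counting extrusions after ten minutes and survivors the next day. A good wound leaves nothing protruding and develops a small dark spot within about an hour. Exclude any larvae with extruded tissue.

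If the problem persists, check that oil covers the wound, then try two or three segments further forward, at a clear dorsolateral patch away from the tracheal trunks. You can also use a micromanipulator to fix the depth, or try a needle with a thinner shaft and longer taper, such as a pulled glass capillary. A finer tip alone is unlikely to help.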